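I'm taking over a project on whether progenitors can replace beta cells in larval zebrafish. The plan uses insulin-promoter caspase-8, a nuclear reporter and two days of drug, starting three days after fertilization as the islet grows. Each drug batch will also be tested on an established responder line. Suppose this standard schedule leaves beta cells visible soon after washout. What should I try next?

The obvious suspect would be stale drug, but the responder line will already answer for that. What bothers me is using a single pulse against a population whose membership is changing. Anything that becomes eligible afterwards goes untouched, however well the pulse works.

I'm reminded of mouse hearts just after infarction, where a reporter for activated fibroblasts misses most of them, probably because it trails the protein it represents. Seeing some bright cells says little about how many are still dark.

My dark cells would be young beta cells that have yet to make caspase. If they mature and restock the islet, I could dismiss a progenitor response that I had never given a chance to show. A higher dose couldn't kill cells that lack the drug's target.

I can only suspect this in the islet, but timing matters in the acinar tissue next door. There, treatment at 5–7 days catches rapid proliferation and leaves about 6%, despite strong promoter activity. Treatment at 7–9 days removes virtually everything and uncovers a delayed recovery.

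So I'll try age next. I'll map beta-cell production with successive 48-hour EdU labels in untreated fish and, if it falls, ablate before and after the fall. I'll count nuclei on days 2 and 4 after washout, and adopt the later start if survivors, especially EdU-positive ones, are nearly absent.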